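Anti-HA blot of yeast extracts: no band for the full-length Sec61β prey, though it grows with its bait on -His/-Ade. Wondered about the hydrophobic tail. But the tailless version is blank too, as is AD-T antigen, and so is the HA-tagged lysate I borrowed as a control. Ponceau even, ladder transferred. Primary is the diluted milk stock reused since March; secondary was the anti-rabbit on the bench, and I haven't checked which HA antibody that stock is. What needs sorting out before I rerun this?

Sort out the antibodies first. With the borrowed control blank and transfer fine, this blot says nothing about the Sec61β tail.

1. The secondary may be the wrong species, so identify the HA clone. 12CA5 and 16B12 need anti-mouse, 3F10 needs anti-rat, and C29F4 is rabbit.
2. The primary may have died in the milk. Replace it regardless, typically at 1:1,000.
3. The secondary or ECL may be dead. Mix a little diluted HRP secondary with substrate and check for light, and keep azide out of its buffer.

You can probably skip the new gel. Wash the membrane and reprobe with fresh primary and matching secondary. If it stays blank, dot the control lysate onto nitrocellulose and try another HA antibody before using more extract.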